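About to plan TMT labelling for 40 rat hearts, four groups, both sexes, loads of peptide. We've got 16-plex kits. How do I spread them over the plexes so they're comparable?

Use three plexes holding 14, 13 and 13 hearts, with every group and both sexes in each, plus the same pooled reference in all three. Balance matters most, because it lets you separate plex effects from biology.

Assuming five males and five females per group, split each set of five as two, two and one. Calling the groups A to D:

- Plex 1 gets one A male, one B female and two of every other combination.
- Plex 2 gets one A female, one C male, one D female and two of the rest.
- Plex 3 gets one B male, one C female, one D male and two of the rest.

Make the reference from equal amounts of all 40 digests and give it two channels per plex, say 126 and 134N. Label it in bulk with each tag and divide it between plexes, so the bridges are identical. Randomise the hearts over the other channels, leaving the spares empty, and randomise the digestion order too.

For labelling, I'd use 50 µg of peptide per channel in 100 mM HEPES at pH 8.5, with 250 µg of TMTpro for an hour at room temperature. Avoid Tris and ammonium buffers, which consume the label. Before quenching, run a small test mix of each plex, looking for at least 98% labelling and similar channel totals. Freeze the remainder meanwhile, so you can still relabel a poor channel.

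Then quench with 0.3% hydroxylamine for 15 minutes, pool, desalt and separate each plex identically into 12 to 24 high-pH fractions, since contractile proteins dominate heart. Use SPS-MS3 if available to reduce ratio compression, or otherwise MS2 with a 0.7 m/z isolation window.

In the analysis, apply your lot's impurity corrections and model group, sex and plex, for example in limma. After correction, the hearts should no longer cluster by plex on a PCA plot.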